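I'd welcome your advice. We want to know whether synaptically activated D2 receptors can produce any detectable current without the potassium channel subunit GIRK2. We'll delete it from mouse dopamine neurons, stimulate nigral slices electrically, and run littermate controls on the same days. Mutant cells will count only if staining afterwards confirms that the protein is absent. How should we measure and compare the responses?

Most people would worry about incomplete deletion, but your cell-by-cell staining covers that.

A subtler issue is that one stimulus drives two inputs, and a spared input can conceal the loss of the other. In yeast, cyanide activates one gene through two regulators, so deleting the one that senses stalled respiration changes little. Likewise, your electrode recruits norepinephrine axons, which activate D2 receptors and inflate estimates of surviving dopamine neuron release.

To mislead, though, that input must bypass the deleted component. Your channel lies downstream of the receptors that both inputs share. Whichever axon supplies the transmitter, a D2 current without GIRK2 answers your question.

Use the standard method. Block glutamate and GABA receptors, average three stable responses, then apply sulpiride and subtract the remaining trace. Check whether the sulpiride-sensitive current in mutants exceeds noise, and report it beside the control value.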